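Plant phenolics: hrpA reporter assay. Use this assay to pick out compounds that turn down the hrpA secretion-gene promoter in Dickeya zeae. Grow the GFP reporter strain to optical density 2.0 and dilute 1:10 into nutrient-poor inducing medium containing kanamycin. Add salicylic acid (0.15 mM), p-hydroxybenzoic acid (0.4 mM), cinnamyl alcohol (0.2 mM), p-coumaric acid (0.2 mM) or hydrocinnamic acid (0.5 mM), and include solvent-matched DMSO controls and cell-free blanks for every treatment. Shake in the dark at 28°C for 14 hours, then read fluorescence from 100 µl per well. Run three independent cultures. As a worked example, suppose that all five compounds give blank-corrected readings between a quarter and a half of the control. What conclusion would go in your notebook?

Let's follow the signal from cells, through promoter activity and folded GFP, to light reaching the detector.

We start every culture at an optical density of about 0.2, but we read total fluorescence, so fewer cells could masquerade as a quieter promoter. To explain these readings, the compounds would have to leave only a quarter to a half as many productive cells. Phenolic acids can inhibit growth, especially in acidic medium, but substantial inhibition generally takes millimolar concentrations, and we are using 0.15 to 0.5 mM. Poor medium also allows only a few doublings, and 14 hours gives slightly slowed cultures time to catch up. We might see a small density difference, but a two- to fourfold loss with all five is unlikely.

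Next, GFP has to mature and remain fluorescent. Shaking supplies oxygen, and these doses should barely shift a buffered medium or hold the cytoplasm acidic enough to quench most of the signal. Finally, the light has to get in and out. These compounds absorb mainly in the ultraviolet, well away from the usual blue excitation and green emission, and our blanks remove any fluorescence of their own.

We would therefore write that all five compounds lower hrpA reporter output by about 50 to 75 percent at the tested doses, most likely by reducing promoter activity. Reading optical density on the same plate would let us state that per cell. They are candidate secretion-system inhibitors, with their targets and effects on secretion itself still to be established.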